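As a knife passes through a brain, the hemispheres probably slide past each other. Software that matches photographs of the slabs to an earlier MRI scan, with depth tightly restricted, compensates by stretching the wrong anatomy sideways.

Models of how people learn reaching movements have a related weakness. Noise in planning probably rises during early learning. Hold it constant, and the fit blames too much variability on executing the movement, while still reproducing the average learning curve.

In both, a restriction in one place produces a false estimate in another. Keep that in mind when bringing us a request like this one.

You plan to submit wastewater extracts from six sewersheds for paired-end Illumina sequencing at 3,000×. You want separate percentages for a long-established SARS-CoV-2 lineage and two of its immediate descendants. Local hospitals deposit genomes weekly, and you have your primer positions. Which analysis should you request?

Any analysis must decide how much variety to permit within each category, and variety that it forbids spills into the totals. A single barcode per lineage is the restriction, like limited depth or constant noise, and your percentages are what bends. Genomes sharing a neighbour's mutations lend it abundance. Depending on what circulates, the parent could vanish from your report, or an absent descendant could appear.

Buying more reads won't remove this bias, and bootstraps won't show it. Request WEPP, which fits haplotypes selected from the full mutation-annotated tree before summing by lineage. Send your primer positions and sampling dates, so that we use a tree covering the period. We mask bases below Phred 20 and alleles below 0.5%, fit the haplotypes, and total them into three nonoverlapping groups, including aliased descendants.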